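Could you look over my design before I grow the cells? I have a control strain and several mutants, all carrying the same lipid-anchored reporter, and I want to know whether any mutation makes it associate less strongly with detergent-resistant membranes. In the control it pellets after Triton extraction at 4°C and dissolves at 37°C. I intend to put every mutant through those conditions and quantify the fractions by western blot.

Add an intermediate temperature, or you may miss substantial defects. Weak association can survive 4°C, and strong association fails at 37°C, making different strains look identical.

Using control cells alone, test several temperatures and select the one where the reporter is just starting to dissolve. Begin near 20°C, although support for that exact value is limited. Then extract every strain at your selected temperature, tightly controlled, for the same time. Compare pellet/soluble ratios across at least three biological replicates. Under those conditions, weakened association should yield while normal association mostly persists.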